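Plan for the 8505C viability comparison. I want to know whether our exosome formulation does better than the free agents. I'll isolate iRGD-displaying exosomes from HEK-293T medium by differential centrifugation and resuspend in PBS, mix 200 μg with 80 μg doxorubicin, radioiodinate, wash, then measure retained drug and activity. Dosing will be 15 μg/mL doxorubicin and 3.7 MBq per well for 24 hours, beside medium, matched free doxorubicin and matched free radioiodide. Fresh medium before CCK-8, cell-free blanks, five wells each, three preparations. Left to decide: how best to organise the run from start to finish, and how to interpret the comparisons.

Let's follow the cargo. We lose doxorubicin and iodine during loading, labelling and washing, but we measure both afterwards, so those losses won't bias dosing. Their retained ratio must supply both targets, which means 3.7 MBq per 1.5 μg doxorubicin for a 100 μL well. Changing the medium then removes extracellular material before CCK-8.

Could the carrier itself kill cells? If we retain a quarter to half of the drug, we add roughly 75 to 150 μg/mL exosome protein. HEK-293T exosomes are generally well tolerated, so their effect should be small beside roughly 27 μM doxorubicin. Empty exosomes can confirm that.

We can therefore run this as planned. For each preparation, we seed cells the day before dosing, load, label, wash, measure, and promptly dose all arms at matched amounts and volumes. After 24 hours we wash identically, add fresh medium and CCK-8, subtract blanks and normalise to medium, averaging five wells into one value per preparation. Lower viability than both free arms means the formulation outperforms either agent alone at this dose and time. We expect little free iodide uptake by 8505C, although it still irradiates from the medium. Crediting packaging or iRGD specifically would also need combined free agents or untargeted exosomes, respectively.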